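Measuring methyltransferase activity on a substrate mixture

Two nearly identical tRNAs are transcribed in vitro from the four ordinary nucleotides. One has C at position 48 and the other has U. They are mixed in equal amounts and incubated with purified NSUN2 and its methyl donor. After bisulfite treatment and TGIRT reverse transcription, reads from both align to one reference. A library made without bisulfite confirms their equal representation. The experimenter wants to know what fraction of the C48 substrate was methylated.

The usual correction divides retention by the share of C-encoding transcripts, and its flaw is the assumption that U always reads as T. In cellular tRNA, a modified uridine such as acp3U often reads as C after TGIRT, so division inflates a false signal. These substrates, however, were made from ordinary nucleotides and met only a cytosine methyltransferase. Their uridines are unmodified and merely dilute the signal. Check conversion as usual, calculate C/(C+T) at position 48, and divide by 0.5. A retention of 30%, for example, would mean about 60% methylation.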